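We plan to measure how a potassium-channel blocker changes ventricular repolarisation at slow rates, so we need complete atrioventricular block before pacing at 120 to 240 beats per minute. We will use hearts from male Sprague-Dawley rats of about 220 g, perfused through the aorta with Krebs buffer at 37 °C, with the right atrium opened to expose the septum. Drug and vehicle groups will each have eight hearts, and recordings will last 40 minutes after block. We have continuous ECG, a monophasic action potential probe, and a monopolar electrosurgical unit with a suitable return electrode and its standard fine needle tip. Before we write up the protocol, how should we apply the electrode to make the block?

Think first about what lies under the electrode. The atrioventricular node sits near the apex of the triangle bounded by the coronary sinus opening, the tendon of Todaro and the septal tricuspid leaflet. In a 220 g rat, this tissue is tiny, superficial and very close to the aortic root.

That neighbour matters because the root holds the pressure that perfuses your heart. A fine needle applied point first concentrates both force and current, so it could bore through the septal tissue into the root. You might obtain block while creating a leak that reduces coronary perfusion, and the resulting ischaemia would itself alter repolarisation. Laying the side of the tip against the surface spreads the contact and should favour shallow coagulation.

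Would a shallow lesion recover within 40 minutes? Merely stunned tissue might, but coagulated tissue should not, and the continuous ECG will reveal returning conduction. Results differ between labs, however, on whether surface contact alone gives lasting block. Heat is unlikely to distort an action potential recorded well away on the left ventricular free wall. Your return electrode is suitable, and although pooled Krebs buffer can divert current, the open atrium is easily drained.

The slowest pacing rate also affects where we aim. A lesion high in the node could leave a junctional pacemaker that competes at 120 beats per minute. Aiming at the apex, where the node becomes the His bundle, should leave a slower escape rhythm, though it makes avoiding penetration more important.

I would therefore write the protocol around light surface contact with the side of the needle at the blotted apex of the triangle. Use the lowest coagulation setting that blanches the tissue, in touches of about one second, stopping as soon as atria and ventricles beat independently. Before giving drug or vehicle, require five minutes of sustained dissociation with an escape rate below 120, and confirm that perfusion pressure and flow remain near their earlier values. I am fairly confident this will give lasting block, though less sure that every heart will escape slowly enough for your lowest rate.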